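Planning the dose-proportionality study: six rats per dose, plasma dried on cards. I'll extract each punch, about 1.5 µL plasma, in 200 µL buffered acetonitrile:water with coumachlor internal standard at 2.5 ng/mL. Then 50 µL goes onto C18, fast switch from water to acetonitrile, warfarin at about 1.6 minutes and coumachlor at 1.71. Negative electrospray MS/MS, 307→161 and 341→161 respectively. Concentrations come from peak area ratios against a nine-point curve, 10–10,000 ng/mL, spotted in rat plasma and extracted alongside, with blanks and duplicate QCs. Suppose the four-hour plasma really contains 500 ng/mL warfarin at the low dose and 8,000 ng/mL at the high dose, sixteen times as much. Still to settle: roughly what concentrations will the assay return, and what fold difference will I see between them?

I'll start with what reaches the source. Putting 1.5 µL into 200 µL dilutes the plasma about 130-fold, so the extracts contain at most 3.75 and 60 ng/mL warfarin. That means about 0.19 and 3 ng injected, alongside 0.125 ng of coumachlor.

The peaks are only about seven seconds apart, so I wonder whether warfarin could suppress its internal standard at the high dose and inflate the ratio. But 60 ng/mL is only about 0.2 µM, and competition in electrospray usually becomes substantial at micromolar levels or above. Coumachlor is dilute and constant, so it should do little in return. Any modest suppression would also occur in the calibrators, which bracket both samples. It would have to bend the curve enough to spoil the fit, which seems unlikely and would show as falling coumachlor areas and biased top standards.

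Both transitions end at 161, so could one signal leak into the other? The precursors are 34 mass units apart, well beyond warfarin's isotope envelope, and collision-cell crosstalk is normally negligible. With a 24-fold warfarin excess, even 0.1% leakage would add only roughly 2% to the internal standard.

The acetonitrile in a 50 µL injection could also broaden the peaks, but standards and samples share that effect, just as they share losses to the card and tube.

I expect about 500 and 8,000 ng/mL, each within roughly 10–15%, and a difference close to sixteenfold. I'd run it as planned, with a weighted fit such as 1/x² for this wide range.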